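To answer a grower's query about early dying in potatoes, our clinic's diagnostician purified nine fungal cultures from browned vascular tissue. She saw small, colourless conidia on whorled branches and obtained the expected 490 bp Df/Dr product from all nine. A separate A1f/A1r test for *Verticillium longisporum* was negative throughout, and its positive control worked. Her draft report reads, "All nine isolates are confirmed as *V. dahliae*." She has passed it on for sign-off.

A band like this arises whenever the primers bind well enough to copy a fragment of that length, whichever fungus supplied the DNA. With Df/Dr, possible sources include *V. isaacii*, *V. longisporum* A1/D1 and especially *Gibellulopsis nigrescens*, another potato inhabitant with similar morphology. Her A1 result excludes *V. longisporum* but leaves the other two open, so "confirmed" is premature.

Before sign-off, she should sequence ITS1/ITS4 products from all nine, redoing poor reads and repurifying any mixtures. The reads should be aligned with verified references for *G. nigrescens* and all ten *Verticillium* species, trimmed to matching length and placed in a bootstrapped tree rooted on *Gibellulopsis*. Given her valid A1 negatives, isolates grouping with *V. dahliae* can then carry that name. Unclear cases need actin or elongation factor 1-alpha sequencing. Finding microsclerotia would argue against *G. nigrescens*, although their absence would decide nothing.

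If the grower needs an answer today, the report should say "presumptive *V. dahliae*; *G. nigrescens* not excluded".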